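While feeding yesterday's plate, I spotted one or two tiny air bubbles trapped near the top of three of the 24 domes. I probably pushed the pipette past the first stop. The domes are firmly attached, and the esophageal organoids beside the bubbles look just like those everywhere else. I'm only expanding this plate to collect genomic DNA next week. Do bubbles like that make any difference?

No, a tiny bubble or two won't make any difference here. The domes are attached, the neighboring organoids look normal, and trapped air has no effect on the genomic DNA you'll extract. Keep all 24 wells, feed as usual and harvest next week as planned.

Leave the bubbles where they are, since trying to pop them in set gel is more likely to tear the dome than to help. Small ones often shrink or disappear over a few days, and any that remain will go when you break up the gel. Bubbles mainly matter when they block imaging or are large enough to make a dome lift.

Going past the first stop is the likely cause. Next time, make about 10% extra suspension and reverse pipette, so a little gel stays in the tip after each dome. If you spot a bubble while the gel is still liquid, you can usually pop it with a sterile needle.

At harvest, wash the organoids in cold PBS or use a recovery solution to remove most of the gel, which gives a cleaner pellet for lysis. You can freeze the drained pellets at -80°C and extract whenever it suits you.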